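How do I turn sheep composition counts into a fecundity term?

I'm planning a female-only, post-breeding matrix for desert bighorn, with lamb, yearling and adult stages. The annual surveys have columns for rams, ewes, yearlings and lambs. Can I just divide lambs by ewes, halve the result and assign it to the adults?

Look at your yearling column first. In desert bighorn surveys it is often nearly empty, even beside 50 or more ewes. The likeliest explanation is that young animals of both sexes get called ewes. Your ratio would then be spread over nonbreeders, and assigning it only to adults would lose lambs.

For each sex, expect about half of last year's lambs times survival, adjusted for coverage. If the records match that, your plan is fine. If they keep coming up short:

1. Compute R = lambs / (ewes + every recorded yearling). Mixing up ewes and yearlings cannot change this total.
2. Assign 0.5 × R to adult females and 0.5 × 2R to yearling females. This step restores the missing lambs. Yearling females seldom have lambs, but each accounts for herself and one male in the denominator.

You recover the lamb count exactly when the yearling sexes enter equally and your model has the survey's yearling share. Whether growth predictions improve is an open question, so compare them with later herd estimates. With a persistent shortfall, use both steps together.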